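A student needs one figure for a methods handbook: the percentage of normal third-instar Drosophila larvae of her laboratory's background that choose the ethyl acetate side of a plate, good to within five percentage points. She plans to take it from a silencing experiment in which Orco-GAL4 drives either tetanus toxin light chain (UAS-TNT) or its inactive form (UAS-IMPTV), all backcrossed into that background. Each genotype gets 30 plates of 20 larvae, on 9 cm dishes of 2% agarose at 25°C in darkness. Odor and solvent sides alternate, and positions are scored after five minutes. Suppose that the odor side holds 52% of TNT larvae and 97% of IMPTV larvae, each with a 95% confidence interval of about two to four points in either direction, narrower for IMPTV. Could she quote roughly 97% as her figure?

The IMPTV larvae were bred as controls for silencing, so the issue is whether they can stand in for normal animals. Their olfactory neurons contain GAL4 and a toxin light chain that cannot cleave synaptobrevin. When ethyl acetate reaches those neurons, they should fire and release transmitter as usual. Backcrossing also removes most of the concern about a different genetic background.

Could the foreign proteins or their insertion sites still dull the response? At 97% there is little room for that to matter. If unimpaired larvae did better, they could gain only three points, which is inside her tolerance. The damaging error would have to run the other way, with the transgenes making larvae appreciably more attracted than normal. That is conceivable if the dose were partly aversive and sensitivity were reduced, but nothing here suggests either, and strong attraction to ethyl acetate is ordinary larval behavior.

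Might something else be drawing them across the dish? A larva in darkness has no light to avoid, and alternating sides cancels any fixed gradient in the room. The TNT larvae meet the same agarose, solvent and handling, yet split almost evenly, as expected if the preference depends on smell. Five minutes is evidently long enough for nearly all the controls to reach the odor side.

Larvae sharing a dish may influence one another, so the 600 animals are not necessarily independent. However, she has 30 plates, and a mean so near the ceiling leaves limited room for variation among them. Her interval of about two points sits comfortably within the five she needs.

Yes, I am confident she can quote roughly 97% without another experiment. The handbook entry should identify it as measured in Orco-GAL4, UAS-IMPTV controls in that background, at her odor dose and assay conditions.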